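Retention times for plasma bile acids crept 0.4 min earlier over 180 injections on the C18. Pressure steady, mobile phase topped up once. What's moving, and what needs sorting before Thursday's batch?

Most likely the mobile phase changed through evaporation or loss of volatile additive. Plot retention against injection number to check.

- A step at the top-up implicates the mobile phase. Glycine conjugates and unconjugated acids moving more than taurine conjugates points to pH.
- Steady drift with broadening peaks suggests phospholipid buildup, which needn't raise pressure.

Before Thursday, make enough fresh mobile phase for the whole batch, equilibrate and inject standards. If retention recovers, it was the solvent. Otherwise, replace the guard, flush out buffer and wash with 20 to 30 column volumes of 1:1 isopropanol/acetonitrile at reduced flow. Replace the column if that fails.

Confirm stability over five to ten pooled QCs, and check the last batch for clipped acquisition windows or misassigned isomers.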